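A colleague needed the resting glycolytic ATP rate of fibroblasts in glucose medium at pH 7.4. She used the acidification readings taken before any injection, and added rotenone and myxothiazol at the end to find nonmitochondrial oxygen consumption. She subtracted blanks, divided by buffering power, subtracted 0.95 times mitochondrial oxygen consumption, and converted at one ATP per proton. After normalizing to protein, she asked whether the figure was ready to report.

Most people would accept the standard conversion, and here they would be right. Extra caution is needed when capacity is read from acidification after respiratory inhibitors and monensin, because even sugar-free cells can then give a sizable signal that must be measured in matched wells. Her acidification readings came before any drug, so that floor does not apply, and deducting it would bias her rate downward. She has already removed the respiratory acid that matters at rest. She should report the figure as calculated.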